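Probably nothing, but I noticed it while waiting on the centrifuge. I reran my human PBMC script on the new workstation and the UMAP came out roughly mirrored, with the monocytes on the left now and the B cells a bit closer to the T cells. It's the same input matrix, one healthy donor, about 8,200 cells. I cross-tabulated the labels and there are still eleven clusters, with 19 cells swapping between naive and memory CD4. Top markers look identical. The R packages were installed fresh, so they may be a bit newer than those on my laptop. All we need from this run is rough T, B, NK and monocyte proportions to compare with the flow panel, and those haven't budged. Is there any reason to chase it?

No, there's nothing to chase. UMAP orientation is arbitrary and the gaps between separate clusters aren't reliable distances, so both can shift with package versions, even with the same seed. The 19 cells are about 0.2% of your data, sit on a naturally fuzzy boundary, and count as T cells either way.

Go ahead with the flow comparison, and save the output of sessionInfo() with the results so you know which versions produced them.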